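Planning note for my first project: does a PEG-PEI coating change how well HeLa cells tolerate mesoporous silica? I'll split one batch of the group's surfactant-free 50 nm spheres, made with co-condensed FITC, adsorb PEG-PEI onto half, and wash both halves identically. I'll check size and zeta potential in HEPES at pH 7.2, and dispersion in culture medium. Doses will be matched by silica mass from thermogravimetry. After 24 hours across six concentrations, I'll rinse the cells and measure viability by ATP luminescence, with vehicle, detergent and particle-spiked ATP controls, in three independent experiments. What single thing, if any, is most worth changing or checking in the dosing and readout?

We are measuring light from luciferase, which reflects the ATP left in each well after rinsing. Less light could mean fewer healthy cells, but it could also mean that residual particles absorb the light, inhibit the enzyme or bind ATP. Binding is plausible because PEI is positively charged and ATP is negative, and it would make the coated particles look selectively toxic. Our particle-spiked ATP controls test those routes directly, and rinsing reduces the amount of material present at lysis.

Could the FITC add signal and hide toxicity? We use no excitation light in a luminescence read, and both halves carry the same dye, so we can set that aside. Rinsing might remove loosened cells, but vehicle wells get the same handling, and extra detachment caused by particles is itself poor tolerance. Likewise, ATP cannot separate death from slowed growth or metabolic stress, but all three bear on the question we are asking. The detergent wells define the floor.

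On dosing, equal total mass would give us less silica in the coated arm, making the coating look protective. Matching silica mass by thermogravimetry removes that problem. Leftover template surfactant is excluded by the starting material, and splitting one batch and washing identically keeps the cores comparable. Washing should also remove most free polymer, while any that desorbs during exposure is part of how this formulation behaves. Aggregation could change how much silica settles onto the cells, but we are already checking dispersion in medium, and zeta potential will show whether the coating took.

With six concentrations and three independent experiments, we have a reasonable first comparison of the two dose responses. The risk of a dosing or readout artifact passing unnoticed is low, and we should go ahead as planned.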